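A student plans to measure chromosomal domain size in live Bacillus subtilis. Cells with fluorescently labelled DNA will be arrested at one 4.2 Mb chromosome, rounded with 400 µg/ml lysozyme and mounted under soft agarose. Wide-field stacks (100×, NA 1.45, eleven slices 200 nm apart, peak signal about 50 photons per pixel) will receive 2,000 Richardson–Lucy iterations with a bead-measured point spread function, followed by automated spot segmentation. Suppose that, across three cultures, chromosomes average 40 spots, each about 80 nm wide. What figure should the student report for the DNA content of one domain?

The tempting calculation is 4.2 Mb divided by 40, or 105 kb per domain. It requires each spot to represent one physical domain and the spots together to contain all the DNA.

The DNA begins as one chromosome, and rounding the cell may rearrange it but should not remove any. Labelling converts it to fluorescence, perhaps unevenly. The optics then blur that fluorescence over roughly 200–250 nm laterally and 500 nm or more axially, so neighbouring 80 nm objects merge. Movement during the stack adds further blur. At the camera, 50 photons carry shot noise of about seven photons, or 14%, even in the brightest pixels.

Deconvolution next redistributes this light. Richardson–Lucy recovers broad features first, then increasingly fits noise. After 2,000 iterations at this signal level, even a smooth fluorescent body is expected to break into sharp specks. A measured point spread function does not prevent this. The chromosome's overall outline is probably real, since micrometre-scale features are well resolved and can be checked in the raw images. The 80 nm spots, however, lie at a scale where the recording holds almost no information.

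Finally, segmentation counts the specks above a threshold and discards the light between them, although the division assigns all the DNA to the spots. Agreement across cultures offers no protection, because similar volumes, photon counts and processing produce similar speckle.

The student should therefore report no DNA content per domain from these data. The 105 kb figure most likely reflects the processing, even if real domains happen to be of similar size. Simulating a smooth nucleoid with matched blur and noise should yield comparable spots, and their number should shift with iteration count and exposure. Overall nucleoid size and shape can be reported, while domain size needs independent evidence such as validated super-resolution imaging or Hi-C.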